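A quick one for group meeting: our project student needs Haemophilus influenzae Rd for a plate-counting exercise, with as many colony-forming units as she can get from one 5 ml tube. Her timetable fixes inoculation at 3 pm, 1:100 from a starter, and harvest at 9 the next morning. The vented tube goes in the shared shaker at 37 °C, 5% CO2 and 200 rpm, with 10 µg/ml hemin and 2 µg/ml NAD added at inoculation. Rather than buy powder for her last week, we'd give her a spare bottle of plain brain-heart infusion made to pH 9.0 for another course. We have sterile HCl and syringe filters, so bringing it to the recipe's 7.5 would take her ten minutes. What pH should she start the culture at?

Our first instinct is to follow the recipe, because H. influenzae would grow poorly, if at all, in broth held at pH 9.0. But will this broth stay there? We are shaking only 5 ml in a vented tube under 5% CO2, so the extra alkali will be converted to bicarbonate. That atmosphere gives about 1.2 mM dissolved CO2, and with a pKa of 6.1, holding even pH 8 would take nearly 100 mM bicarbonate. Raising a typical broth to 9.0 should take only a few tens of millimolar base, so we expect it to settle in the sevens, probably within an hour or two. The same gas would push broth starting at 7.5 down towards 7 before the cells added acids of their own.

Next we ask what limits the count at 9 am. A 1:100 inoculum needs fewer than seven doublings to regain the starter's density, which takes four or five hours at a typical 35 to 45 minutes each. She has eighteen. At the recipe's pH, the culture would probably spend most of the night in stationary phase, when this organism tends to lose viability. A slower start therefore costs us little and may give a younger culture at harvest, while the bicarbonate cushions the acid produced during growth.

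Could the alkaline spell do lasting harm? It might kill some of the inoculum, but even a 90% loss would cost only a little over three doublings. NAD is less stable in alkali, but a short, declining exposure from pH 9 should leave most of it, and hemin dissolves better there. The risk that remains is poor gas exchange, which would keep the pH high for too long.

So we should have her start at pH 9.0 and skip the HCl, making sure the cap really vents. We can be fairly confident that it will grow well, and moderately confident that it will give more colonies than the adjusted broth.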